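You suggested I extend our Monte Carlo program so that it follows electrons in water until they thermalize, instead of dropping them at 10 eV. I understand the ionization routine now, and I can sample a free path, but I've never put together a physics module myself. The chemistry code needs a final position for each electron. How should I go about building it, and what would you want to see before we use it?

Build it in two stages: a single jump to the final position, then collision by collision transport. For the jump, sample an isotropic displacement whose mean matches the energy dependent thermalization distance of Meesungnoen and colleagues (2002). That gets the chemistry interface working, and may be all we need for ordinary yields. For full transport, I'd proceed as follows.

1. Write a standalone function that takes energy, position and direction, and returns final position, elapsed time and fate.
2. Load phonon, vibrational, electronic excitation and dissociative attachment cross sections. The usual source is the amorphous ice data of Michaud, Wen and Sanche (2003). Make any scaling adjustable, and document your extrapolation below 1.7 eV.
3. For elastic scattering, use liquid water mean free paths with their matching angular distributions or, failing that, liquid momentum transfer cross sections with isotropic deflection. Ice values tend to randomize direction too slowly, so electrons travel too far, especially below 20 eV, and rescaling is unlikely to fix every energy. The evidence is mixed, so try both sets in the distance checks below.
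4. Sample a free path from the total cross section, using 33.4 molecules per cubic nanometre. Move the electron, choose a process in proportion to its cross section, then update energy and direction as in the ionization routine.
5. Repeat until the energy reaches 0.1 to 0.2 eV, below which classical trajectories are doubtful. Attachment ends the history early, so pass its products to the chemistry instead of a hydrated electron. Flag any history that hits a step limit.

Before we use it, I'd want to see a test with constant cross sections and isotropic scattering, where the mean squared displacement after N flights should be 2N times the squared mean free path. With real tables, account for every electron and all its energy.

Then run about 10,000 electrons each at 1, 2, 5 and 10 eV. Plot their displacements against photoinjection distances below 2.5 eV and, near 10 eV, the RMS separation of about 7 to 8 nm that radiolysis kinetics requires. Matching an ice-based simulation, including Meesungnoen's, doesn't validate the physics. Check whether each source quotes mean or RMS distance. Show how much the cutoff, scaling and attachment matter, too.

Finally, the hydrated electron yield for fast electrons should be a little over 4 per 100 eV at picosecond times and about 2.6 at a microsecond. Bring me the displacement plots before starting those chemistry runs.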